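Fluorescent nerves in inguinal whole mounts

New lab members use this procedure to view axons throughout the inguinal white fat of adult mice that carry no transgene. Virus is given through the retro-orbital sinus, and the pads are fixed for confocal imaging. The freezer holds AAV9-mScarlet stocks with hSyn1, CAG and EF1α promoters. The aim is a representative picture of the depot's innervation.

1. Take the EF1α stock, which labels tyrosine hydroxylase (TH)-positive and CGRP-positive axons with less background than CAG. Avoid hSyn1, which can miss both here although most nerves contain synapsin. Staining for the reporter does not rescue it.
2. Inject 1e12 vector genomes and allow four weeks for expression.
3. Counterstain for TH and CGRP to identify axons, because some non-neuronal cells will fluoresce.
4. Verify that both classes carry mScarlet before scaling up, since the evidence is thin and experience elsewhere is mixed.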